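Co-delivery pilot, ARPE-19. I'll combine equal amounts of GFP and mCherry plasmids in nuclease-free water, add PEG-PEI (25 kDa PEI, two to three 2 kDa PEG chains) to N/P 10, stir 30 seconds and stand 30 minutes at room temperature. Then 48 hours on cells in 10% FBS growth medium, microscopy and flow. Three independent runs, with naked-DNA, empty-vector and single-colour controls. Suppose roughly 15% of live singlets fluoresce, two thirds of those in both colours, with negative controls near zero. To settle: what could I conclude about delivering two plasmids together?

Near-zero naked-DNA and empty-vector controls mean that the signal is polymer-dependent reporter expression, and the single-colour controls let me separate true double positives from spillover.

Could serum albumin pull the polymer off the DNA? The complexes form in water before meeting serum, DNA is a far more densely charged partner than albumin, and N/P 10 leaves spare polymer. Serum may lower uptake somewhat, but it would do so for both plasmids alike and could not create double positives. Since naked DNA gives nothing, the expression itself shows that working complexes reached the cells.

About 10% of live singlets show both colours and 5% show just one. If the colours are balanced, each appears in about 12.5% of cells, so independent delivery would give only roughly 1.6% double positives. I would have about six times that, as expected when plasmids share particles and the same receptive cells.

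I could conclude that this formulation co-delivers two plasmids to ARPE-19 in 10% serum, with modest overall efficiency and both expressed in about two thirds of transfected cells.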